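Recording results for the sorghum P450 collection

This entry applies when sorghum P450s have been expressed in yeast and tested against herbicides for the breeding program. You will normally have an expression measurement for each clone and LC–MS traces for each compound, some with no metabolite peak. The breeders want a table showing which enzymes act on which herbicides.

1. Test nicosulfuron in microsomes with NADPH first, because intact yeast can conceal its oxidation.
2. Validate each format with an enzyme known to oxidize that same herbicide, such as CYP81A9 for nicosulfuron. Success with another compound does not transfer.
3. Where microsomes lack that validation, follow blanks by feeding induced cultures for 24 hours. Pinoxaden and clodinafop products sometimes appear only there.
4. Compare supernatants with identically fed empty-vector yeast by LC–MS to exclude background.
5. Withhold "inactive" until these checks are complete, since confirmed expression cannot validate a blank.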